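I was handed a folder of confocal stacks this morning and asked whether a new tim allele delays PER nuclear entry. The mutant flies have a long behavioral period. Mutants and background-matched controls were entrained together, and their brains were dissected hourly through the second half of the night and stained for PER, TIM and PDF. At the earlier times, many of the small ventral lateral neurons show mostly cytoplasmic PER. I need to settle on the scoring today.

Most people would start by scoring localization at each hour and comparing the genotypes' curves. Is there any reason for me to do otherwise?

Lingering cytoplasmic PER would make me cautious in transfected S2 cells. Some sublines appear short of importin α1, which brings TIM and its partner PER into the nucleus, so slow entry can reflect the culture's import capacity. There I would compare wells with and without full-length importin α1 before interpreting a lag.

These stacks, though, show pacemaker neurons in fly brains. There is no cultured subline involved, and importin α1 supply does not appear to limit period in flies. These are the very cells in which I would have to confirm a result from culture.

I will go ahead with the ordinary comparison. I will code the files, identify the neurons by PDF, and score nuclear, uniform and cytoplasmic staining separately. Then I will compare onset and extent of entry, treating each brain as a replicate. A consistently later mutant curve will support delayed entry in these neurons.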